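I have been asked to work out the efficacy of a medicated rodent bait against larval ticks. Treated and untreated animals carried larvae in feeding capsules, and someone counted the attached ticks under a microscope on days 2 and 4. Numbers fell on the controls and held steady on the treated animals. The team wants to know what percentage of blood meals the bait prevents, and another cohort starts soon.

I should collect the replete larvae that drop from each host into a water moat. Efficacy is 100 × (C − T) / C, using mean recoveries per control (C) and treated (T) host. I will repeat that with molted nymphs about eight weeks later and list hosts individually, since one underdosed animal can supply every survivor.

Subtracting attachment counts tends to flatter the bait because microscopy misses feeders, dead larvae stay attached, and newly visible ones mask departures. For the existing cohort, I can report only no net detachment, with completed feeding unmeasured.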